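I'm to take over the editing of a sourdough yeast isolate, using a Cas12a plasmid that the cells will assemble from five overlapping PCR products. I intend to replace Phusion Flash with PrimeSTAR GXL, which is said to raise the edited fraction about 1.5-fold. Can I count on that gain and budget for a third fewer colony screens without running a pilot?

No. That figure applies to Cas9 plasmids in BY4741, and I'm changing both template and strain. GXL remains a sensible precaution despite its lower fidelity, because missing parts can cost more edits than mutations.

I'll re-amplify each purified, diluted GXL part using 20-mers at its outermost ends, with assembled plasmid as the positive control and water as the negative. Even passing parts can yield incomplete plasmids, so I'll then run one small transformation, divide edited colonies by colonies tested, and set my screening budget from that.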